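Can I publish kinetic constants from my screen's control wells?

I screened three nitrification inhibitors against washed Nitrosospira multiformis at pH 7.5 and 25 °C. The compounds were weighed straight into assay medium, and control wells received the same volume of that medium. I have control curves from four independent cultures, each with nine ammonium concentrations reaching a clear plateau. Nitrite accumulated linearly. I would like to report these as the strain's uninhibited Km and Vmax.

Yes, those wells will do. Screen controls become doubtful when they contain a carrier such as DMSO. At 0.1%, it can reduce both apparent Km and Vmax by about a tenth to a third while growth stays normal, and your species appears more susceptible than Nitrosomonas europaea. Results differ among labs, so anyone using it should check against solvent-free curves. Your compounds went directly into medium, however, so your controls already are the solvent-free reference.

Fit v = Vmax × S/(Km + S) to each culture by nonlinear regression, where S is substrate concentration and v is the initial nitrite production rate per unit of biomass. Average the four estimates of each parameter and give a 95% interval as mean ± 3.18 × SD/2.

Call the results whole-cell apparent values, and give the pH and temperature. Also say whether Km means total ammonium or free ammonia. The free fraction is 1/(1 + 10^(9.25 − 7.5)), or about 1.7%, under your conditions. You need no extra experiment.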